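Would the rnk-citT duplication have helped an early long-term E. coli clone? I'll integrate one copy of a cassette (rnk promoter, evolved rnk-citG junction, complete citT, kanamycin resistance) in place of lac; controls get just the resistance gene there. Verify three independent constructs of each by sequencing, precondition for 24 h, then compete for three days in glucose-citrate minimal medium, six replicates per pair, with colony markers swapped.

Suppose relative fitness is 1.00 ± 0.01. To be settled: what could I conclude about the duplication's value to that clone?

Let's put the two competitors side by side. Both lose lac and both carry kanamycin resistance, so those costs should cancel. Swapping colony markers handles the marker, and independent constructs guard against stray mutations. What remains is citT driven by the captured rnk promoter.

Next we compare the cassette with the natural duplication, where a difference in expression would not cancel. The original duplication created one rnk-driven copy of citT, so one copy is the right dose; further amplification came later. We have kept the promoter and junction, and lac lies only about 0.3 Mb from the cit locus on the same replication arm, so gene dosage should be very similar. Local context could shift expression modestly, but hiding a benefit of several percent would probably require a largely inactive cassette. That is unlikely, and measuring citT transcript would check it. The cassette omits the other duplicated DNA, but there is little reason to expect a large benefit from that.

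Then we ask how small an effect we could see. Over about 20 generations, a 1% advantage changes the strain ratio by roughly 15%, which is around our stated uncertainty. An advantage that small could still matter over thousands of generations.

We can reasonably conclude that citT activation, as the initial duplication would have supplied it, gives this clone no detectable benefit or cost in this medium. Taking ±0.01 as a confidence interval, any effect is within about 1%. That does not establish exact neutrality, or the value of amplified copies or of the duplication in later backgrounds.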